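When does no response mean no ability to respond? In sparse neuronal labelling, a dilute driver vector activates a second, fluorescent vector. A dilution adequate for the hippocampus can leave infected cerebellar Purkinje cells unlit, probably because their requirement for driver is higher.

In guidance assays, neurons grow across stripes of protein. A coating that repels one population may leave another evenly scattered, although a heavier coating holds it in place. Each method mistakes a higher threshold for indifference.

**Worked case**

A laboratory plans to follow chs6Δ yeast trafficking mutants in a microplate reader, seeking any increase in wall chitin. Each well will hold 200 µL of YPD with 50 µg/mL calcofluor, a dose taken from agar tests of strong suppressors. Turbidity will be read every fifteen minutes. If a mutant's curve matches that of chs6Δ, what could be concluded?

One concentration, established on pronounced responses, is deciding every case. Lesser responses may never leave the baseline, however precisely it is measured. A partly restored mutant corresponds to the unlit or scattered neurons, so matching curves would not establish unchanged chitin.

Both neuronal methods permit a stronger input. On YPD agar, however, 50 µg/mL calcofluor can miss partial suppressors while 100 µg/mL can inhibit trafficking mutants without added chitin. The remedy on agar is neutral synthetic complete medium at 50 µg/mL.

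Whether this carries over to liquid needs checking. Buffer synthetic complete broth with 70 mM potassium phosphate, pH 7.0, and try doses around 50 µg/mL beside dye-free wells. A usable condition should slow the partial suppressor chs6Δ apl6Δ relative to chs6Δ and spare chs6Δ apl1Δ, which has no extra chitin. Verify candidates by chitin assay.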